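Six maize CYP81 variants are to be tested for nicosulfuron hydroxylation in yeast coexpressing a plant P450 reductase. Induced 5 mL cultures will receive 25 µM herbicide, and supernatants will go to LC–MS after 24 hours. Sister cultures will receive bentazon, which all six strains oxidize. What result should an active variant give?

Poor expression is the customary fear, but bentazon turnover shows that every strain makes working enzyme. The weaker point is that success with one compound is being used to vouch for the assay of another. When an enzyme sits behind a barrier, each substrate has to reach it separately, and one that fails to arrive looks just like one that the enzyme rejects.

Here the barrier is the yeast cell's envelope. Cultures that hydroxylate bentazon can give no detectable nicosulfuron product even though their microsomes make it, probably because little enters the cells. An active variant may therefore give a blank and be misclassified as selective for bentazon.

For nicosulfuron, begin with microsomes. Incubate 250 µg of protein with 200 µM herbicide and 1 mM NADPH in 100 µL for 20 minutes at 28 °C. Look for m/z 427 above empty-vector and no-NADPH controls, and validate the assay with CYP81A9 on nicosulfuron itself. Microsomes can miss other herbicides, such as pinoxaden, so with any unvalidated substrate, follow a microsomal negative with 24-hour feeding beside empty-vector yeast.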